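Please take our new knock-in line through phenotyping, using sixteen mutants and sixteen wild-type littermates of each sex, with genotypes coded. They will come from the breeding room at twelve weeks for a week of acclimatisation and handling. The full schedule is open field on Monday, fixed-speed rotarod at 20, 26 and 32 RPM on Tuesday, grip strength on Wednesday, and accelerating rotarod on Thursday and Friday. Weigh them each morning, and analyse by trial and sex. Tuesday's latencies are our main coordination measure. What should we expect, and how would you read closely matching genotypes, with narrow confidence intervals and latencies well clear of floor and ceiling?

Tuesday will be the animals' first encounter with the rod, so it measures adjustment to an unfamiliar task as well as coordination. Untrained mice might fall almost immediately at 20 to 32 RPM, making the genotypes match because neither can perform. Latencies well clear of the floor would dispose of that worry, just as clearance from the ceiling would show that the task was not too easy. Pretraining would therefore add little to the result described.

Each test also affects the next. Monday's open field is mild and should mostly add familiarity with handling, while grip testing comes too late to tire anyone for the main measure. Tuesday does train the mice for Thursday, so I would treat accelerating performance as that of animals with some practice. Both genotypes get the same experience, and analysis by trial should reveal differences in learning or fatigue that an average could hide.

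Lighter mice often stay on longer, which could mask a deficit, but the daily weights will show whether that is a possibility. Analysis by sex covers opposing effects in males and females. Littermates, coding and a week of acclimatisation leave little reason to suspect background, observer bias or the move. I expect shorter latencies at higher speeds, improvement with practice and perhaps an advantage for females, although I cannot predict the mutation's effect.

I would run the schedule as written. With comparable weights, I would read closely matching latencies as good evidence that the knock-in has no appreciable effect on rotarod coordination at about thirteen weeks, reporting the confidence interval on the genotype difference to show how large a deficit remains plausible. Agreement on the accelerating rod would strengthen that conclusion. It would leave later onset and finer motor skills open, but it would be a sound negative result.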